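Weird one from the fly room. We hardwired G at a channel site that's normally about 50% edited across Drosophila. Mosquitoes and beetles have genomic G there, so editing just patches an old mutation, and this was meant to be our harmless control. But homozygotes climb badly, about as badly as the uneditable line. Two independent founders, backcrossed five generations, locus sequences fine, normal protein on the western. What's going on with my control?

My best bet is that your control is showing that the fly needs both channel forms. Genomic G in mosquitoes and beetles identifies the likely ancestral residue, but Drosophila has had a long time to come to depend on the unedited form too. Conserved 50% editing is a hint, since a simple patch should favour nearly complete editing.

I'd consider three causes, in this order:

- The mixture matters, either within cells or because different neurons or stages need different forms. Both lines would then climb badly despite normal protein levels.
- The substitution disturbs the RNA. Changing the editing duplex can shift neighbouring edits or splicing without affecting a western. Sequence head cDNA across the region in both lines and wild type. If the neighbours shift, you'll need to restore their editing before blaming your residue.
- Both lines share an engineering or background effect. Independent founders can carry the same marker, scar or linked parental variant through five backcrosses. Excise any marker and compare with a wild-type allele taken through the same procedure, which is also your better control from now on.

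The quickest test is to cross the hardwired and uneditable lines. Assay the offspring alongside both homozygotes, wild type and each allele over wild type, using females if the gene is X-linked. About ten vials of ten flies per genotype is a reasonable start, matched for age and sex, scored blind and at least a day clear of CO2.

If hardwired over uneditable climbs well, that strongly supports a need for both forms and argues against a shared recessive background defect. Failure to rescue is less decisive, because the cross imposes roughly 50:50 everywhere, whereas your normal 50% may average very different cells. In that case, if the cDNA and engineered control look normal, measure editing in sorted neuron types and across development, then try restoring the locally dominant form in those cells.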